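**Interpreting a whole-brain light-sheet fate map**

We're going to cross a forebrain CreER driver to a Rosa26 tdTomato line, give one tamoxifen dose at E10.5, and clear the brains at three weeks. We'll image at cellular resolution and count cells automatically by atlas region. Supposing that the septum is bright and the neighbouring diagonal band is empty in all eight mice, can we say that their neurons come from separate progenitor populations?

**Best answer**

That inference leans on a zero, and the instrument counts only cells that announce themselves. However thoroughly you search, a descendant is invisible unless its precursor was tagged and the tag is still being produced.

Your single dose samples progenitors roughly 12 to 48 hours after delivery. If the same population produces diagonal band neurons before that window, they could be dark. They would also be dark if they expressed the reporter poorly. Both errors would make one origin look like two.

The cautionary example is ROSA26R lacZ, where an unstained region doesn't demonstrate a lack of contribution. It marks most adult forebrain neurons with the right drivers, but there is qualitative evidence of unexplained omissions in Fgf8-CreER and Fgf17-CreER lineages. Not all labs find it incomplete, and sharing the locus doesn't mean that your tdTomato line shares the problem. Treat that as an open question.

Start with Cre timing and efficiency. Verify activity in the progenitors before diagonal band neurons are born, remove any neomycin cassette from the driver, and compare doses at E8.5, E9.5 and E10.5. If the region stays empty, and your reporter isn't already validated in those neurons at three weeks, make a separate cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. It won't show progenitors, but gives an independent view of neurons. Compare matched sections at the same age and dose. Cells seen only with Tau would point to a reporter miss, while two blanks would let you write "no contribution detected", naming the driver, pulses and reporters.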